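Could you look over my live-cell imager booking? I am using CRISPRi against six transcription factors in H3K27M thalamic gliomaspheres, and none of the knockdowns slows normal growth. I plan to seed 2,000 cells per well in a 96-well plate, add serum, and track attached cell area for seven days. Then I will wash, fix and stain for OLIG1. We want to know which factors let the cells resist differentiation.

Extend the experiment to at least four or five weeks, and score the floating spheres that come back. During your seven days, controls and knockdowns will probably all flatten. A sharp split may appear only after the die-off that follows.

1. Move to uncoated T25 flasks, each with one million dissociated cells that have never seen serum. Small wells may contain too few resistant cells.
2. Use DMEM/F-12 plus 10% FBS, omitting B27 and growth factors. Maintain stem-medium counterparts, and check that repression lasts.
3. Avoid washing or splitting. Half-volume feeds twice a week, with suspended cells returned, are reasonable.
4. Image weekly, focusing above the monolayer too. Spheres per flask = mean count in ten random fields × flask area ÷ field area. Run three independent repeats.
5. At week ten, measure each target, OLIG1 and FN1 in floating and attached fractions separately. Washing would leave only attached controls, which can switch the factor off and mimic knockdowns.

Few lines have been characterized this way, so pilot your control guide to confirm regrowth and timing before booking.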